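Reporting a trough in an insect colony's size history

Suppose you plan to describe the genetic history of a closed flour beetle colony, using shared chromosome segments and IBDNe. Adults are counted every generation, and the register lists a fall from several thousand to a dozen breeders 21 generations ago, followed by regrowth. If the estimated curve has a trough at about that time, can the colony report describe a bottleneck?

Shared segments arise when individuals inherit the same stretch of chromosome from one ancestor. A generation with few breeders funnels many lineages through those few, and IBDNe translates the extra sharing into a small effective size.

A trough near generation 20 can also appear without a crash. In simulations of shrinking Plasmodium falciparum populations, long segments from ancestors under 1.5 generations ago cause part of such a trough. Results vary by lab and may not carry over to beetles. Anyone relying on the curve alone should therefore simulate a smooth history, compare fits with and without those segments, and seek outside evidence.

Here the register already supplies that evidence. A dozen breeders is a bottleneck, whatever mixture of causes shapes the plotted trough. You need no removal of relatives to establish the event, although the trough's exact depth remains an estimate.

Report the bottleneck as usual. Cite the register for its timing and census size, and present the curve as consistent with it.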